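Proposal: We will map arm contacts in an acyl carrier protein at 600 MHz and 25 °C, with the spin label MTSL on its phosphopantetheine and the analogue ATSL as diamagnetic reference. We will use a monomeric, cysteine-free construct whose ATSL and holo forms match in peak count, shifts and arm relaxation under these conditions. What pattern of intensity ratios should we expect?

Review: One attachment represents another here, which matters whenever their chemical differences change what the carrier touches. A histidine tag on ubiquitin, for instance, can hinder its transfer to one substrate while sparing another.

The corresponding worry is that ATSL can restrain a carrier protein's arm, probably by docking in two ways. Key peaks then double, and using one component inflates ratios and distances. That requires the analogue to alter the arm's behaviour, however, and the specified construct has the same peaks and mobility with it as without it. Those are the properties on which a reference is accepted.

Expect ratios near one for remote amides and low ratios wherever the label approaches. Strong broadening within about 12 Å of the attachment serine can arise from free swinging alone. I recommend proceeding with ATSL as written.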